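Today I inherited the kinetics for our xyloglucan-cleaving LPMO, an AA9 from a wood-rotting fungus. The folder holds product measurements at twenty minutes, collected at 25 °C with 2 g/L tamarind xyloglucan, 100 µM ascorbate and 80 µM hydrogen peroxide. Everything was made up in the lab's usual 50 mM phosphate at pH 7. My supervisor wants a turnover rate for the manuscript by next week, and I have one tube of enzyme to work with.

I should spend that tube on complete progress curves in phosphate, MOPS and Bis-Tris, matched for pH and temperature. A twenty-minute yield cannot tell me whether the enzyme was slow or stopped early, and phosphate hastens inactivation of some LPMOs under peroxide.

I will start near 50 nM enzyme and quench samples quickly enough to resolve the first slope. Wherever product stalls with peroxide left over, I will add fresh enzyme. A restart points to inactivation.

Matching slopes would not clear phosphate. It can slow copper reduction about tenfold without changing them, because a reduced enzyme cuts roughly twenty times before needing another electron. I will therefore run 25–800 µM ascorbate and, separately, less xyloglucan. A wider buffer gap at the low ends would suggest that re-reduction limits turnover, though that expectation comes from cyanide and I would want stopped-flow confirmation.

Too few LPMOs have been tested for me to predict ours or rescale the old numbers. The manuscript gets an initial rate and a total turnover for each named buffer.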